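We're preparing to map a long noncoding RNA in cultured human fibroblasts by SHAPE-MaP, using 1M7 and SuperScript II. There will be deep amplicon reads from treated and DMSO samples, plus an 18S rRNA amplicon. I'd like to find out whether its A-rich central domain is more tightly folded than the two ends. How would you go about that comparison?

Start by finding out how each base responds in your hands. Comparing domain averages straight away assumes that their different compositions don't matter. Adenine is usually among the best SHAPE responders, but it is the weakest in Arabidopsis seedling mRNA probed with NAI and read with TGIRT-III. Evidence for that is limited, and it may not carry over to your cells, reagent or enzyme.

Take positions with at least 1,000 reads. Before any normalization, draw cumulative mutation rate curves for each base, overlaying 1M7 and DMSO. If adenine shifts as far as the others, compare the domains normally.

Should it shift less, use your 18S amplicon to compare bases at sites known to be unpaired and exposed. Poor adenine signal at those sites suggests an assay bias. Good signal suggests that adenines elsewhere really are paired or protected, and you should preserve that information.

With any lag, compare 50-nucleotide windows across the domains both with and without adenines, since averaging leaves composition effects intact. Call the center more paired or protected if it remains quieter at C, G and U.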